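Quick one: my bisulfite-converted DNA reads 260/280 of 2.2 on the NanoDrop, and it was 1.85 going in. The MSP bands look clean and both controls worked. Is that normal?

Yes, that's normal. Bisulfite turns unmethylated cytosines into uracil, which has a much higher 260/280 ratio, and leaves the DNA largely single-stranded. It therefore absorbs more like RNA, and a rise from 1.85 to 2.2 is unremarkable. With clean MSP bands and both controls working, there's no need to repurify or repeat anything.

A few habits help with converted DNA:

- Use the NanoDrop's RNA setting, where an A260 of 1 equals 40 ng/µL, and treat the concentration as approximate.
- Match samples by the amount going into the conversion, typically 200 to 500 ng, since that is easier to measure accurately.
- Freeze it in small aliquots, at −20 °C for a few weeks or −80 °C for longer, because it is more fragile than genomic DNA.

You can go ahead with the rest of your samples.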